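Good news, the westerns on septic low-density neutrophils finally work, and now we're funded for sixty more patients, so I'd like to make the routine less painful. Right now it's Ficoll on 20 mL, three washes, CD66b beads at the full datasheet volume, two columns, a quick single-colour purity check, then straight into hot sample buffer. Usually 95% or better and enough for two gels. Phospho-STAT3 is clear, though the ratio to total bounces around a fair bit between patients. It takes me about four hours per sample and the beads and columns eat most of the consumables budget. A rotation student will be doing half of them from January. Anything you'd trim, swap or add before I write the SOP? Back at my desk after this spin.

I'd cut the beads and columns, and add CD14, CD10 and CD16 to the purity check. CD66b captures both immature and mature neutrophils, in proportions that vary widely in sepsis. It can also capture CD66b-low monocytic cells, which pass a single-colour check and bring their own STAT3. Your bouncing ratio could partly reflect the mix, and you can't recover that information from lysates later.

Try the savings on three or four split samples before fixing the SOP:

1. Compare half and quarter bead volumes with your current amount, scaled to cell count. Check that yield and subset mix hold.
2. Try one column, keeping the second for preps below 95%.
3. Drop to two washes, making one 200 g for ten minutes to remove platelets.
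4. Stain for CD66b, CD10, CD16, CD14 and viability before and after selection, keeping monocytes in the scatter gate. Record the percentages of CD14-positive monocytic cells and CD10-negative neutrophils as covariates. If the monocytic share is substantial, deplete CD14 cells first and recheck.
5. Fix the time from draw to Ficoll, ideally under an hour, and work cold after the gradient, since phosphorylation drifts during handling.
6. Keep the hot lysis, which limits neutrophil proteases. Use a fixed cell number per volume, freeze single-use aliquots and run a pooled reference on every gel.

If the ratio tracks the mix, phospho-flow on a few patients can show which subset carries the signal, provided your markers survive methanol. Have the student process three split samples alongside you in January, so operator differences show up early.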